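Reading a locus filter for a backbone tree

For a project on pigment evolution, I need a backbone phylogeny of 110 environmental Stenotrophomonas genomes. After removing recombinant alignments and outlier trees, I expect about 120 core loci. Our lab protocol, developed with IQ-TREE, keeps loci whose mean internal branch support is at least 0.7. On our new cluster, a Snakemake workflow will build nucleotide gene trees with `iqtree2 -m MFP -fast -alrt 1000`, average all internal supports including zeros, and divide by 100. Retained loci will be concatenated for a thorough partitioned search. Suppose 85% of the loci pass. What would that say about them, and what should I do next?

An 85% pass rate would leave me about 102 loci. The natural reading is that most contain useful signal, but could weak loci produce the same number? A scale error would let nearly everything through, but IQ-TREE reports SH-aLRT as a percentage, so dividing by 100 is right. Dropping unsupported branches would also flatter the means, and I am keeping the zeros.

The fast search is a stronger rival. SH-aLRT compares each branch with its two nearest rearrangements, so a branch can score well in a tree that is not the best overall. That could move borderline loci across the cutoff. Still, high support generally needs sites favouring one resolution, and I am averaging over as many as 107 branches. These rough topologies will also be replaced by the thorough search. SH-aLRT is not interchangeable with bootstrap support, but the protocol comes from the same program, and nothing stated indicates that the statistic has changed.

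Could the sampling explain it? Near-identical isolates create short, unresolved branches, which tend to lower the mean, so they would more readily explain failures than passes. Earlier removal of recombinant alignments and outlier trees probably does raise the pass rate. That limits the percentage to this cleaned set, which is the set I want to use anyway.

Finally, well-supported loci can disagree with one another, and a mean of 0.7 is not a 70% chance that a tree is correct. But the earlier screens address the worst conflict, and this filter only has to remove poorly resolving genes.

I would be fairly confident that the roughly 102 passing loci carry enough signal to be useful for the backbone, without taking each gene tree as correct. I will concatenate them and run the thorough partitioned search as planned.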